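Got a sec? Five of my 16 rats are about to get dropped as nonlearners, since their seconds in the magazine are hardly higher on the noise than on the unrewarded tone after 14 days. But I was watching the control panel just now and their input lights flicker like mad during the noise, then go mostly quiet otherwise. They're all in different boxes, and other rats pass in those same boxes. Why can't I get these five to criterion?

I suspect those five have learned, and your duration measure is missing it. Identically trained rats can show learning by staying longer, entering more often or arriving sooner. Flickering during the noise and quiet otherwise sounds like discrimination. They may be bobbing in and out or biting at the magazine rim, producing many brief beam breaks that add up to very few seconds. Hold off on dropping them.

I'd check in this order:

1. Count entries in your existing data. Compare noise, tone and pre-cue periods over the last few sessions, using only time before food arrives. Many more entries during the noise, with very short visits, would show that they discriminate. Compare first-entry latencies too.

2. Film a session with the input lights in view, including a rat that passes. If the light follows the head going in and out, it's a response style, and entry rate or latency will capture it better. If they're mostly working at the rim, score magazine contact from video.

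3. If the light flickers while the head stays inside, look at beam position. Other rats passing makes a broken sensor unlikely, but these five may hold their heads at the edge of the beam. Merge very short gaps offline, starting around 0.2 seconds and checking against video, and reposition the beams between cohorts.

4. If the saved durations look too short for what the lights show, check how the program accumulates time. Coarse sampling, rounding each visit down or a minimum duration can lose brief responses. Recalculate from raw entry and exit times if you have them.

If they do discriminate, revise the criterion and apply it to all 16, ideally blind to group. Entries alone could fail the rats that sit and wait, so report entries, time and latency. For a summary score, z-score each within rat across all trials and take that rat's first principal component, signed toward approach. Record that you changed the criterion after seeing the data, and report the results both ways. Dropping nearly a third of the rats for their response style could bias the sample.

Any rat that responds equally to both cues on time, entries, latency and video really isn't discriminating, and for that one the original exclusion rule can stand.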